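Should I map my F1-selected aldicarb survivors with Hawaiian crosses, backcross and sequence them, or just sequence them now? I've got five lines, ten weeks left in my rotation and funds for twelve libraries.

I'd backcross and sequence, starting now. F1 selection favors dominant alleles, which make Hawaiian mapping more laborious, and that background can shift aldicarb sensitivity.

1. In weeks one and two, freeze each line's earliest generation and save its DNA. Retest all five against the parent, typically on 0.5 to 1 mM aldicarb. Single animals to establish true-breeding lines, and freeze them.

2. In weeks two to five, cross to the parent and test F1s for dominance. Single about 80 to 100 F2s per line and test their broods, since resistant F2s may be heterozygous. Pool roughly 15 to 20 uniformly resistant families.

3. By week five, submit five resistant pools, five fully sensitive sibling pools and the parent at 30 to 50 times coverage. That leaves one spare library.

4. Use the remaining time to find linked EMS variants fixed in resistant pools and absent from their siblings, checking known aldicarb genes and genes hit in independent lines first.

If a line tests recessive, its founder may have been heterozygous for two interacting mutations (nonallelic noncomplementation). One can become fixed while a homozygous lethal or sterile partner is lost. Spend the spare library on that line's earliest DNA, keep heterozygous calls even at low frequency, and test candidates by comparing double and single heterozygotes.

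Ask about turnaround today. If it exceeds about three weeks, sequence the five earliest stocks and parent now, then genotype candidates, including heterozygous ones, in your backcross families by PCR. Save Hawaiian mapping for lines that remain unresolved. If a line never breeds true, suspect homozygous lethality and keep heterozygous calls in the analysis.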